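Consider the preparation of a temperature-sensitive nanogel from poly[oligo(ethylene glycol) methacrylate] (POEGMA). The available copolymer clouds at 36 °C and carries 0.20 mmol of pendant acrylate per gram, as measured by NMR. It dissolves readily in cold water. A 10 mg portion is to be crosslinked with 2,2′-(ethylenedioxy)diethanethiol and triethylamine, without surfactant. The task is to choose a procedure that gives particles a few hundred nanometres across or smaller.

Dissolve the polymer, dithiol and amine together in tetrahydrofuran (THF), and drip this mixture into hot water. Heating the same ingredients in water can give equally small particles, but these may be uncrosslinked aggregates that dissolve on cooling. Co-precipitation probably traps the reagents beside the acrylates, whereas chains collapsing from water leave them largely outside.

One thiol per acrylate requires 0.5 × 0.010 g × 0.20 mmol/g, or 1.0 µmol of dithiol. Dissolve the polymer in 20 mL of THF, then add 0.18 mL of a 1 mg/mL dithiol stock in THF and catalytic triethylamine. Promptly add the solution dropwise to 60 mL of vigorously stirred deionized water at 70 °C. Maintain that temperature for two hours, with the vessel vented in a fume hood as the THF evaporates.

These conditions derive from a single copolymer, so verify the product. Measure diameter and intensity by dynamic light scattering while hot, below the cloud point, and after reheating. Nanogels swell and shrink reversibly, whereas scattering from uncrosslinked aggregates falls almost to background in the cold.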